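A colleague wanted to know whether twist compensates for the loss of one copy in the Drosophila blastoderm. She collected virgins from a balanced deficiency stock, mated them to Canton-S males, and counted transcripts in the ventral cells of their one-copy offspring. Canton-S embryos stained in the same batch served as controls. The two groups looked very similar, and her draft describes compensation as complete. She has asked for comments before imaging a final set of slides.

An early embryo transcribes its genes in cytoplasm that its mother made, so even zygotic counts can reflect her genotype. In this draft, only the one-copy embryos have mothers lacking a block of genes. If that raises twist expression, partial compensation could look complete, and further slides from this cross would carry the same bias.

The imaging time should go to Canton-S virgins mated to deficiency males, run beside the original cross and fresh Canton-S controls. For each direction, she should compute R as the one-copy mean over the control mean, with bootstrap intervals across embryos for both ratios and their difference. Her claim should rest on 2R − 1 from the paternal deficiency. That formula doubles any error in R, so a modest shift matters.

Close agreement, with narrow intervals, would show that direction matters little here. That is possible, since the effect has been documented only narrowly. Otherwise she should give both values, noting that the balancer might contribute too. Until then, the word "complete" is provisional.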